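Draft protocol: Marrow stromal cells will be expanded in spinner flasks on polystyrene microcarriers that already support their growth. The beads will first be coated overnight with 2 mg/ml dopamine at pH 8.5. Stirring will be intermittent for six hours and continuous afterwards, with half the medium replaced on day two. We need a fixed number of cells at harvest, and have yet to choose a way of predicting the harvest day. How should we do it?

Comments: This forecast concerns a surface altered for adhesion. Better capture says nothing certain about later multiplication, so combining an early count with a growth rate borrowed from another surface can overpredict yield. Here, well-loaded beads might prompt an early harvest that falls short.

On flat supportive surfaces, polydopamine can enhance attachment but slow the division of cells touching it. Viability signal starts high, then falls below the control over 24–72 hours because cells are fewer, though individually just as active. The cause is unknown and reports conflict. On stirred beads this remains a suspicion, since better retention could compensate, so build the forecast from a pilot:

1. Run coated and uncoated beads with identical seeding and stirring.
2. Measure viability signal and bead-bound DNA at 6, 24, 48 and 72 hours.
3. Calculate each surface's doubling time during exponential growth, checking division with EdU.
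4. Schedule harvest from the coated beads' own curve, or omit the coating if uncoated beads reach the target sooner.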